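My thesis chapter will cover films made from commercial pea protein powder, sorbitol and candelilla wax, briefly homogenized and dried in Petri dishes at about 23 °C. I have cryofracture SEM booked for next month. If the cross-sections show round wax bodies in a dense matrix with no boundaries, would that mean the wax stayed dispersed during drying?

It would mean only that no separate layers were resolved. Such films give that picture even when stained sections show three layers, probably with extra wax at the air side.

Make one batch with wax prestained with Sudan Red III and another without lipid. Compare their sections at 200× under differential interference contrast, then check the color in bright field, since a bottom band could be settled protein. Examine both faces by SEM too. Write "probable enrichment" for a redder edge, and reserve "dispersed" for even color with neither face looking coated.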